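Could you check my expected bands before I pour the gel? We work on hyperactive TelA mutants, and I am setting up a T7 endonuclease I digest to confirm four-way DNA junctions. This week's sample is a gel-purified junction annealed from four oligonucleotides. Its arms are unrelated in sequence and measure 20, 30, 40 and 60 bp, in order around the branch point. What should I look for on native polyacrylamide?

Plan for the usual two-arm products. Single arms tend to dominate when hyperactive TelA makes the junction at a perfect inverted repeat, and can persist when only the repeat's centre is asymmetric. Your junction has four unrelated arms, so the standard model of two opposing cuts applies.

Add the lengths of neighbouring arms. One cleavage axis gives 50 and 100 bp, and the other gives 70 and 80 bp. Run the digest beside untreated junction and a small-fragment ladder, and look for the slow band to convert into either or both pairs.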